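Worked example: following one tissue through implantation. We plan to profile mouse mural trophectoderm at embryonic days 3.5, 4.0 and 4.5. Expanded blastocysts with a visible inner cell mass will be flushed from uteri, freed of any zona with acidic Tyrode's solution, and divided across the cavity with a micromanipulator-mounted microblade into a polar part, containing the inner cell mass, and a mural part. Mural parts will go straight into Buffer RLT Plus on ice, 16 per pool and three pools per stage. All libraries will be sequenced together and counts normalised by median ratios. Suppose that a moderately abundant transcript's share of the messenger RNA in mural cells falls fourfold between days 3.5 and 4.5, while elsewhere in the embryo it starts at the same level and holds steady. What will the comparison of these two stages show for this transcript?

If this comparison misled you despite good RNA and agreeing pools, I would look first at what the blade collected, since consistent contamination would reproduce well. Around day 4.5, parietal endoderm begins spreading along the inner mural surface, and it would still express your transcript at the starting level. However, other cells would have to supply a third of the pool's messenger RNA to shrink a fourfold fall to twofold. At an illustrative 5%, you would still see about 3.5-fold. Migration is only beginning, and cutting across the cavity keeps the inner cell mass well away, so heavy contamination is unlikely.

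One step earlier, flushing at day 4.5 could favour embryos that are less firmly attached and slightly less advanced. They would need to lag by much of the interval, or the decline would have to come very late, to hide the change. A slight softening is more plausible.

You should therefore see the transcript fall roughly fourfold at day 4.5, a log2 fold change near −2. Median-ratio normalisation will preserve that provided the typical gene's share stays similar. The steady expression elsewhere will not mask the fall, because you remove those cells before lysis.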